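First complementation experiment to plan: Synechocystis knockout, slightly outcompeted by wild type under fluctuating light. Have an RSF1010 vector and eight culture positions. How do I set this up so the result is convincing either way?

I'd run two competitions with four replicates each: knockout with empty vector against wild type with empty vector, and complemented knockout against that same wild type. This matches plasmid burden and measures the defect alongside the rescue, which is what makes a negative result interpretable. Use independent exconjugants as replicates and the knockout's own parent as wild type, since lab substrains differ.

Clone the untagged gene with its native promoter, usually about 300 to 500 bp upstream, or the operon's promoter if it lies within one. Before competing, confirm full segregation of the knockout, sequence the plasmid and check expression by RT-qPCR.

Acclimate precultures in constant light, mix 1:1 at an OD730 of about 0.05, and apply exactly the light regime and CO2 supply that revealed the defect. Keep only the vector's antibiotic in the BG-11. Dilute every two or three days to stay below about 0.4, because self-shading dampens the fluctuations, and balance the groups across positions. Sample at the start and each dilution for 20 to 30 generations. Measure ratios by qPCR against the knockout junction and a wild-type chromosomal junction absent from the plasmid, validated on known mixtures.

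Fit log ratio against generations for each culture and compare the slopes between groups, with confidence intervals. Decide beforehand what counts as full rescue, such as recovering at least three quarters of the defect. A convincing failure needs the empty-vector knockout to lose as expected and the interval to exclude meaningful recovery. Repeat with positions swapped, then run constant light at the same mean intensity if you want to claim the defect is specific to fluctuation.

If rescue fails, suspect dosage first and test whether the gene plasmid also handicaps wild type. If it does, move the gene to a chromosomal neutral site. Otherwise, check downstream transcription for polarity and restore the native allele, which separates a problem at that locus from a mutation elsewhere.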